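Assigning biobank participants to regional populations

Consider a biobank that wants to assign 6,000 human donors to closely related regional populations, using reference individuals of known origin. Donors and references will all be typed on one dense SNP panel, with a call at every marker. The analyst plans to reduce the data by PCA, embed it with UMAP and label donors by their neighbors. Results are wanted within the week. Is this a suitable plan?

A hasty review would wrongly reject this plan in favor of a contrastive encoder, spending more computing time to obtain poorer assignments. For fine classification of complete human genotypes, UMAP and t-SNE are more accurate and far faster, even when the encoder is trained with allele flipping.

Their weakness appears when new samples have chip gaps. With a fifth of markers removed to simulate such gaps and filled with the commonest genotype, they lose about half their accuracy, whereas an encoder trained with both flipping and masking loses almost none. Here, every donor has a call at every marker on a shared panel, so that weakness does not come into play. Flipping's large advantage over masking in dogs is also beside the point, since it concerns two ways of training an encoder.

The analyst should fit PCA and UMAP to the references, leaving some out, and project the omitted individuals into the map. Classifying them by their three nearest training neighbors, over several seeds, estimates regional accuracy. The biobank should then assign its donors with PCA and UMAP as planned.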